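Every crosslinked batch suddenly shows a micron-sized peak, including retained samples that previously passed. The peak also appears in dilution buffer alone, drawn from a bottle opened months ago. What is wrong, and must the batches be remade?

The old dilution buffer is almost certainly contaminated, probably with microbes or otherwise with dust or precipitate. The batches shouldn't need remaking, since the peak appears without them.

1. Replace the buffer with a fresh preparation, filtered at 0.2 µm. Don't just filter the old bottle.
2. Run a blank in a new cuvette. If the peak persists, check the water, tips and syringe, and discard the first millilitre through the filter.
3. Once the blank is clean, measure fresh dilutions of a retained sample and each batch, without filtering the particles. Normal sizes clear them.

If any stock was washed or stored in the old buffer, check it for growth, and remake it if it is contaminated or needed for sterile work. Small, dated buffer aliquots will help prevent a repeat.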